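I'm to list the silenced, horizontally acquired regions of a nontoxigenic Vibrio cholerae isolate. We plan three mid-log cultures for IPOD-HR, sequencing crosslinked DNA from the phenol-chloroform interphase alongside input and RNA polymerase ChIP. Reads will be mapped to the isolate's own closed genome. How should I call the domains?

The usual fear is that acquired islands will be missing from the reference, but ours is this isolate's complete sequence.

What bothers me is describing a whole sample from one collected layer. When targets differ in how readily they are collected, an entire kind can drop out. In crabs, one molting hormone sits in easily torn parts of its storage organ, so incomplete dissection makes a full store look empty.

My dissection is the interphase harvest. Poorly recovered complexes would look like unbound DNA, and I'd leave them off the list.

In V. cholerae, AT-rich acquired regions overlapping H-NS binding often do give sustained negative signal, probably because they partition elsewhere. Positive domains are GC-richer and lean toward metabolic genes. So I'll call positive domains, multiply the scores by −1, recompute thresholds and call again, keeping two lists. I'll accept negative candidates only if they are quiet, reproducible and already depleted against input before polymerase subtraction, which can dig troughs at active genes.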